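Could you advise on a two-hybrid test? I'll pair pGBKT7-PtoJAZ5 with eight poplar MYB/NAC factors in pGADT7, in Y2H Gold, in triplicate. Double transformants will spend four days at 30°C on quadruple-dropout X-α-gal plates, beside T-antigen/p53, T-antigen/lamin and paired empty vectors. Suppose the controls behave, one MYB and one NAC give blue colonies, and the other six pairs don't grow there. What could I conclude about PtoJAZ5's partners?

Let's draw what a blue colony needs. The yeast must switch on HIS3 and ADE2 to grow, and MEL1 to turn blue. Our first worry is that PtoJAZ5 does this alone once the Gal4 domain tethers it to DNA. But the same bait sits in all eight pairings, so self-activation strong enough to give blue growth should show up across the plate. Six pairs don't grow. Provided they grow on medium lacking only leucine and tryptophan, they effectively dismiss that explanation.

Next we can ask whether the two preys act without the bait, since MYB and NAC proteins bind DNA and now carry an activation domain. They would have to activate three reporters with different promoters, which share little beyond their Gal4 sites, so this is unlikely. If our empty-vector pairings include each prey with empty pGBKT7, we have tested it directly. Otherwise, adding those two transformations is easy.

Finally, we should consider how much the blanks tell us. Quadruple dropout is stringent, and a weak interaction or a poorly expressed fusion could readily give no growth. That limits what we say about those six without weakening the two positives.

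We can conclude that PtoJAZ5 interacts selectively with that MYB and that NAC in yeast, making both good candidate partners. We would report the other six as showing no detectable interaction under these conditions. Co-immunoprecipitation or split luciferase in plant cells would be the next step towards showing that the two associations also occur in poplar.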